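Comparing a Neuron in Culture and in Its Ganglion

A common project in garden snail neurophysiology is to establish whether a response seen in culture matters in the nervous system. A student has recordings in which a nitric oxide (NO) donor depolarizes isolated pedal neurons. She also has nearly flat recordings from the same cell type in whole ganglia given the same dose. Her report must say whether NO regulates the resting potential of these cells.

A hasty report would say that NO has no influence in the ganglion, when it may be acting there at full strength. NO diffuses from nearby cells without needing a synapse, and steady release can leave no room for a further response.

To find out, shut down synthesis and offer the donor again. Soak ganglia for one to two hours in 1 mM L-NAME with 100 µM 7-nitroindazole, adjusting the time for this species until recovery plateaus. Keep controls in vehicle equally long. Measure the potential between spikes before dosing, then at 30 seconds and 3 minutes, and subtract the starting value. If treated ganglia respond more than controls and approach the cultured cells, saturation is the likely explanation.

Low-calcium saline cannot settle the matter, because it can disturb synapses, NO synthesis, and calcium-activated potassium channels together.

This reasoning rests on few recordings, without direct NO measurements. Check that the inhibitors, and separately an NO scavenger, make the resting potential more negative. Should the donor remain ineffective, examine incomplete inhibition, drug access, opposing synaptic input, and effects of culturing.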